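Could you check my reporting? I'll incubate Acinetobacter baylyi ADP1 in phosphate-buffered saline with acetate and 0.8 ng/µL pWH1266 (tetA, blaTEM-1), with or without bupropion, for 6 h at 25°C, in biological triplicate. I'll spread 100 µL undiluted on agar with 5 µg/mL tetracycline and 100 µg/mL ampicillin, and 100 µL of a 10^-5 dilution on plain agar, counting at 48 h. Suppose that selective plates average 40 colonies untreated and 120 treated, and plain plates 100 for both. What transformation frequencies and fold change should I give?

The counts first need converting to a common basis. Selective plates received 0.1 mL undiluted, so 40 and 120 colonies represent 400 and 1,200 CFU/mL. Plain plates received 0.1 mL of a 10^-5 dilution, so 100 colonies represent 1 × 10^8 CFU/mL in both conditions. The equal totals mean that a difference in survival is not inflating the ratio.

The main question is whether the selected colonies really carry the plasmid. Each selective plate receives about 10^7 cells, so mutants would need to occur at around 10^-6 or more to matter. ADP1 has some native tolerance of ampicillin, but colonies must also grow on tetracycline, and spontaneous resistance to both at these concentrations should be far rarer than that. Six hours in buffered acetate offers little opportunity for mutants to expand. Merely tolerant cells may survive the drugs, but would not form ordinary colonies while exposed to them. Plasmid uptake by this naturally competent strain is much the likelier explanation. No-DNA plates and PCR of a few colonies would document this, but no correction is indicated.

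The transformation frequencies to report are 4.0 × 10^-6 without bupropion and 1.2 × 10^-5 with bupropion, expressed as transformants per total viable CFU. This is a 3.0-fold increase under the stated conditions.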